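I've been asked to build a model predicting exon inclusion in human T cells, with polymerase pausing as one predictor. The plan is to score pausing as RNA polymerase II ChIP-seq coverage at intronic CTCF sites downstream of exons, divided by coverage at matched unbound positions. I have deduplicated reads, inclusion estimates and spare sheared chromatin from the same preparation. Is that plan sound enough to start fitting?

No, my predictor could just measure starting chromatin. These sites are over-represented in input, which lifts averaged polymerase reads two- to threefold. Matched positions, mappability correction and sparse IgG can all miss that.

I'll sequence the spare chromatin to similar depth, profile it at both sets of positions, and compare non-duplicate ChIP reads per non-duplicate input read. A raised ratio still wouldn't establish occupancy, since an input dip or immunoprecipitation bias can produce one. I'll check for a dip, and call this predictor pausing only if a sense-strand nascent transcription (GRO-seq) peak coincides.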